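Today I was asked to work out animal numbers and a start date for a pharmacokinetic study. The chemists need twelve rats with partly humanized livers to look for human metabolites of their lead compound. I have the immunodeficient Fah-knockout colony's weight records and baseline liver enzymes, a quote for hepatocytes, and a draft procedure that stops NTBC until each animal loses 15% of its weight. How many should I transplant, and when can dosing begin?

Both answers depend on survival, and this draft could leave me nobody to dose. Rat weight tracks liver injury too poorly to time rescue. I'll specify fixed cycles from a week before transplantation: 7 days at 0.2 mg/L NTBC, then 4 at 5 mg/L, with earlier rescue for weight loss or illness. Nine-day phases could halve my cohort. Because supporting evidence is thin, I'll check survival, enzymes and fibrosis in an untransplanted pilot before setting numbers. Then I'll add spares for deaths and stalled grafts, and allow seven months for roughly 30% repopulation.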